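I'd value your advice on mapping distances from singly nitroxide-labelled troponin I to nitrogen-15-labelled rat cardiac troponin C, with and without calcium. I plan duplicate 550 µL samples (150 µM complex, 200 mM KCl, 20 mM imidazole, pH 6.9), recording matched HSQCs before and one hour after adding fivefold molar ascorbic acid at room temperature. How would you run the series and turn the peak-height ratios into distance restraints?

A nitroxide broadens nearby amide signals with an inverse sixth-power dependence on distance, and ascorbate switches this off, making each sample its own reference. With 0.75 mM ascorbate, could some radical survive the hour? It could, and distances would run long, but the sixth root is forgiving. If 20% survived, a true ratio of 0.50 would read 0.56, adding roughly 0.5 Å. Even half surviving would add only about 2 Å there. That fits within normal restraint bounds, so I'd keep your design.

For each label site, run duplicates with saturating calcium and with EGTA, keeping magnesium present to hold the C-domain together. Add the ascorbate from a fresh, concentrated stock at pH 6.9, and keep temperature, scans, gain and processing identical, with a generous recycle delay.

For each resolved peak, solve Iox/Ired = R2 exp(−Γt)/(R2 + Γ) for the enhancement Γ. Here R2 is π times the reduced proton linewidth, and t is the total INEPT time, about 10 ms. Then calculate r = [(K/Γ)(4τ + 3τ/(1 + ω²τ²))]^(1/6), where K is 1.23 × 10⁻³² cm⁶ s⁻², τ is approximately the complex's tumbling time and ω is the proton angular frequency.

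Give ratios between about 0.15 and 0.85 a distance with ±4 Å bounds. Weaker or vanished peaks get only an upper limit, and unaffected peaks only a lower limit, typically around 13–15 and 22–25 Å respectively. Model each calcium state separately.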